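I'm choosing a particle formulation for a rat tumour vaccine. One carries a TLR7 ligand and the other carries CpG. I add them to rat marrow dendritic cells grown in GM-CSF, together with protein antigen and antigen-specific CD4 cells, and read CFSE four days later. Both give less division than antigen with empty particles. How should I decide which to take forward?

Your T cells share their medium with live, continuously stimulated GM-CSF dendritic cells. In mouse cultures, TLR7 and TLR9 ligands make such cells release nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells. Rat cells and particles need their own validation, so test that explanation directly.

Plate empty and loaded particles, with and without antigen. From the start, give each condition solvent, 40 μM L-NMMA to inhibit nitric oxide synthase, 10 μM indomethacin to inhibit cyclooxygenase, or both. The combination matters most, because L-NMMA alone can fail even when nitric oxide contributes.

On day four, record division, live counts, CD4 death, nitrite by Griess assay and PGE2 by ELISA. If recovery is partial, titrate the drugs against the remaining mediators. Express each response relative to antigen plus empty particles under the same drug treatment.

Double inhibition estimates stimulation, but its winner may lose in animals. Milder suppression and lower mediators without drugs may be the better guide, although evidence is sparse. Settle the choice in immunised rats without inhibitors, taking day eleven as a starting point.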